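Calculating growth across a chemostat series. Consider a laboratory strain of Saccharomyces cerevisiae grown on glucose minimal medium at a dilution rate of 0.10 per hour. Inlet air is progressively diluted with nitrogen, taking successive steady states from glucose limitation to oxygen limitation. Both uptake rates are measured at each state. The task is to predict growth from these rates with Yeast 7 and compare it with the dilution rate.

The later steady states have high glucose-to-oxygen uptake ratios. Under these conditions, Yeast 7 overestimates growth even with both uptakes fixed, because the optimizer exploits a loop through r_1117, an unsupported mitochondrial aspartate transporter. Set its bounds to (0, 0) for the whole series, then maximize growth under both measured constraints. Should only the oxygen-limited predictions still exceed the dilution rate, hold growth at its optimum, minimize summed absolute fluxes, and inspect the remaining loops for unsupported reactions. Do this before altering ATP maintenance, which cannot correct a wrongly included reaction.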